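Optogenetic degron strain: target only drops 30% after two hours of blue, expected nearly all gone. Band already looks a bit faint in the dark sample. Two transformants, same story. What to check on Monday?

My first suspect is degradation already running in the dark, from stray light or a leaky degron, leaving little room for a response.

1. Blot foil-wrapped, room-light and blue samples beside a strain without the degron. Harvest under red light, straight into TCA. If foil restores the band, it's stray light.
2. If it stays faint, try proteasome inhibition (yeast usually needs pdr5Δ for MG132). Rescue suggests leak, so try a tighter degron. Otherwise, suspect low expression.
3. Measure the light at the culture, aiming for roughly 30 µmol/m²/s at 465 nm, with dilute cells in clear medium.
4. Run a two-hour cycloheximide chase, light versus dark. Fast loss in light means synthesis was masking degradation. No loss means checking the junction sequence and that the degron's end is free.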